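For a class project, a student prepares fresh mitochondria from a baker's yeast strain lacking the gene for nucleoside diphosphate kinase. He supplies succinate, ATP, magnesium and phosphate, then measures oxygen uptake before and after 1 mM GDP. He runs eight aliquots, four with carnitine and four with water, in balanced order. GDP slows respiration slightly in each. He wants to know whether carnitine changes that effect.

Question 1: When must a preparation's first GDP trace be reported separately?

Answer: This is needed when nucleoside diphosphate kinase generates ADP that drives phosphorylation, because stimulation can be much larger in the first trace than afterward.

Question 2: Does that apply here?

Answer: It does not. This strain lacks the kinase, so that stimulation cannot occur, and modest slowing is unsurprising.

Question 3: How should he analyze the runs?

Answer: He should keep all eight, subtract each baseline from its GDP rate, and report the difference between the carnitine and water means with its uncertainty.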